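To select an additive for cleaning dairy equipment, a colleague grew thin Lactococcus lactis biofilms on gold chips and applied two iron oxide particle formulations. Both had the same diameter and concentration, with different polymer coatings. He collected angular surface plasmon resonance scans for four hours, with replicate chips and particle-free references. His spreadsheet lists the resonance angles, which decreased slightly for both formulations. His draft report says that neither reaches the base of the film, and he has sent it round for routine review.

Rejecting both formulations now could throw away one that penetrates well. The angle reflects the balance between particles entering the bottom 300–400 nm and biofilm loosening there. Loosening can win for many hours, so the decrease establishes neither failed entry nor detachment.

The spreadsheet needs a column for reflectivity at the resonance minimum. Iron oxide close to the gold can absorb and scatter light, making the dip shallower before the angle turns upward. He should refit the original dips with their depths preserved, calculate ΔR = R(t) − R(injection), and deduct the reference ΔR. He can then compare the size and speed of any sustained rises against variation between chips. On a plot of ΔR against angle change, upward movement counts even when the trace heads left.

Tracking the waveguide feature would be a poor alternative, since it may be lost during exposure. The reflectivity approach is not established for this organism and material, and a reorganised film can give a similar signal. He should locate the particles by confocal microscopy before recommending either additive.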